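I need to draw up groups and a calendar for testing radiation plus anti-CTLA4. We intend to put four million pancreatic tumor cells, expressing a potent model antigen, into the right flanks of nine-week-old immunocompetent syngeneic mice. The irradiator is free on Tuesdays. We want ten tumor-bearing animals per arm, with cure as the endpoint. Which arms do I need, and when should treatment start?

This design relies late on a response that is a nuisance early. A host's first reaction can eliminate a graft, but may also lay the groundwork for later treatment, so suppressing it can change more than graft survival.

Left alone, CD8 cells may thin my groups. Yet briefly blocking the implantation response can prevent cures by this combination, even where blood counts recover. With only depleted mice, I could wrongly dismiss the therapy. Starting it three weeks after anti-CD8 hasn't been tested, so that failure is a risk to check.

I'll give 200 µg of anti-CD8 intraperitoneally, just once, at inoculation, which can let all the tumors establish. Treatment will start on the Tuesday nearest day 21, provided blood CD8 cells have returned. By then they should be abundant in tumors and show exhaustion markers, probably through continued antigen exposure. Alongside depleted arms with and without therapy, I'll give undepleted mice the same therapy, inoculating extras to cover rejection. Separate mice from both backgrounds will supply tumors for staining the residency marker CD103 on tumor-specific CD8 cells.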